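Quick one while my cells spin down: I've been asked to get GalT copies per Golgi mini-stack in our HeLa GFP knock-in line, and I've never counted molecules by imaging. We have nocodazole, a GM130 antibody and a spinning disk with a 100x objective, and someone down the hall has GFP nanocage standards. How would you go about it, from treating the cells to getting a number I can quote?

I'd compare the integrated GFP intensity of isolated mini-stacks with that of the nanocages under identical conditions. First confirm that the cages carry the same GFP variant as your line, and check by genotyping and western blot whether all the GalT is tagged, since HeLa often has extra alleles.

Plate cells on #1.5 glass and treat with 10 µg/mL (33 µM) nocodazole for 3 hours at 37 °C. Fix in 4% formaldehyde for 15 minutes, permeabilize gently and stain GM130 with a far-red secondary to avoid bleed-through. Stick dilute cages to a polylysine-coated coverslip, process them identically, and image both in PBS at pH 7.4. If the tag is luminal, fixation also removes quenching by Golgi acidity. Live imaging avoids fixation losses and suits a cytosolic tag, but costs you the GM130 check.

Take z-stacks at 0.2 to 0.3 µm steps, with the same laser power and exposure throughout. Choose settings that detect the cages without saturating the mini-stacks, and focus using GM130 to spare the GFP. If the cages are too dim, expose them longer and scale accordingly after checking linearity. Include untagged HeLa for autofluorescence and a uniform dye solution for flat-field correction.

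Subtract the camera offset, flat-field the images and select isolated GFP puncta adjoining GM130, allowing for a small cis-to-trans shift. Sum each spot's intensity in 3D and subtract local background. Measure the cages likewise, using the main histogram peak to exclude aggregates. With two or more cage sizes, check that intensity is proportional to GFP number.

Even an isolated punctum can be two paired stacks, inflating copies per stack. Evidence for pairing is mixed and it may not hold in HeLa, so check deconvolved GM130 images for puncta twice the usual length and GFP intensity, ideally confirming by super-resolution. If present, assign each punctum its length divided by the single-stack length (start at 0.6 µm), rounded, with a minimum of one. Otherwise count each as one stack.

Copies per punctum equal its intensity divided by single-cage intensity, multiplied by GFPs per cage, then divided by the tagged fraction. For each cell, divide summed copies by summed stacks in those puncta. Measure 15 to 20 cells in each of three independent experiments, and quote the mean of the experiment means with its standard deviation and your paired fraction. Call it GFP-equivalent copies, because maturation may differ between cells and cages.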